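Subtracting one absorption spectrum from another is meant to reveal which pigments a mutation changes in a photosynthetic complex. Loose pigment carried through purification unequally also shows up, so only differences surviving further cleanup count. Generally, things purified together need not belong together.

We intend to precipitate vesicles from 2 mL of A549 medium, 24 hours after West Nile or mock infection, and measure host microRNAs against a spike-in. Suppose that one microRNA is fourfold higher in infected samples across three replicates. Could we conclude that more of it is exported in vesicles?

The comparison relies on joint recovery, so any extra material on one side reads as extra cargo.

| Pigment experiment | Vesicle experiment |
|---|---|
| Complex | Vesicle |
| Loose pigment | Any host RNA in virions |
| Unequal carryover | Virions in infected medium only |

The rise may therefore overstate vesicle export.

Scarce medium calls for a different cleanup, exploiting the fact that these virions are less heat-stable than vesicles. Give both groups' clarified medium 1 U/mL RNase A, then 56°C for one hour. Spin at 3,000 × g for 15 minutes and precipitate the supernatant. Heat alone removes infectivity but spares some viral RNA. Verify negative viral RT-PCR and intact vesicles. A persisting rise supports vesicle export, while a vanished one remains ambiguous, because treatment might also cost some cargo.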